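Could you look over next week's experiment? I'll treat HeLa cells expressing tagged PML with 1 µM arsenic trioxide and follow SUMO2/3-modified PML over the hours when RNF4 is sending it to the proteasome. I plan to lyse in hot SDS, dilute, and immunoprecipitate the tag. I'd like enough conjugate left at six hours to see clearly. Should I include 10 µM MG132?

Yes. MG132 can be counterproductive: it reduces the SUMO2/3 signal on a ZNF451 module–p53 fusion isolated from cleared HEK293 lysates, although outcomes of proteasome inhibition vary among labs. Your conjugates, however, are being delivered to the proteasome by RNF4, which is exactly the loss this drug prevents.

Add it along with the arsenic, and run the usual arsenic-plus-vehicle dishes alongside. Dividing SUMO2/3 signal by tag signal in each immunoprecipitate will let you confirm the protection in your cells. Keep your hot SDS lysis and go ahead with MG132.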